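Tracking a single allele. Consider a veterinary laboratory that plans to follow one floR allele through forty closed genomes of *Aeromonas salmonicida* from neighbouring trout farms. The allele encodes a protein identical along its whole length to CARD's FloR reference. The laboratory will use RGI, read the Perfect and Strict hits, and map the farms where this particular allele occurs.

Run RGI with the usual settings and read the floR rows. A protein identical to the reference is reported as Perfect, so this allele will be displayed.

Extra searching is needed when a variant falls below its bitscore cutoff. A 99%-identical floR variant of *Flavobacterium psychrophilum* does so in the 2023–2024 online RGI, and stays hidden among Loose hits unless nudged to Strict. An exact match cannot be lost in this way. The laboratory should confirm the allele from each hit's nucleotide sequence and draw its map from the ordinary output.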